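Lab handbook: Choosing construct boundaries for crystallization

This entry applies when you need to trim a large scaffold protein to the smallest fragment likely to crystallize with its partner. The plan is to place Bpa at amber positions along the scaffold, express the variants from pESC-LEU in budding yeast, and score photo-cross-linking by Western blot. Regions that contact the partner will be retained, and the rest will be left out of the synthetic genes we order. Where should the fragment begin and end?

The usual approach is to clone into the stock vector and trim whatever fails to cross-link. That risks discarding part of the interface, because the leucine tRNA gene beside LEU2 in pESC-LEU greatly reduces Bpa incorporation in yeast. Our grounds are practical experience rather than a recorded comparison, and step 1 is standard nonetheless.

1. Remove the vector's HpaI–SfoI segment and religate the blunt ends. This inactivates the tRNA gene, and doing it first saves recloning the whole series.
2. Insert the scaffold gene with its native promoter and a 3×Flag tag, make the amber variants and sequence them. A shared parent gives every variant the deletion.
3. Introduce each with the tRNA/synthetase plasmid, and grow at 30°C in SD with 0.5 mM Bpa to an A600 near 1.0, so that Bpa is present during translation.
4. Wash, resuspend in ice-cold 2% glucose and irradiate half on ice at 365 nm for 15 minutes (54,000 J/m²). The other half identifies light-independent bands.
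5. Blot both halves. Set the boundaries from this deleted-backbone scan, and order a fragment spanning all positions that cross-link to the partner.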